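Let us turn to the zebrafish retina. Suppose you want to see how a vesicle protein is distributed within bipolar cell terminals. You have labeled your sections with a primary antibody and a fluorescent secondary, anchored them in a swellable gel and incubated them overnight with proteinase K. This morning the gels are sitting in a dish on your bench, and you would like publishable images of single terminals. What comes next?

Stain them again before you expand them. Wash away the protease, repeat your primary at its original concentration and duration, wash, and repeat your secondary. Allow at least four extra days. Going straight into water can leave dim images, because processing removes fluorescence and swelling dilutes the remainder dozens of times. You might think digestion has destroyed every target, but epitopes or antibody fragments can remain available. The evidence is qualitative and from insect brain, so check your retina against once-stained and no-primary gels, and keep the step if specific signal improves.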